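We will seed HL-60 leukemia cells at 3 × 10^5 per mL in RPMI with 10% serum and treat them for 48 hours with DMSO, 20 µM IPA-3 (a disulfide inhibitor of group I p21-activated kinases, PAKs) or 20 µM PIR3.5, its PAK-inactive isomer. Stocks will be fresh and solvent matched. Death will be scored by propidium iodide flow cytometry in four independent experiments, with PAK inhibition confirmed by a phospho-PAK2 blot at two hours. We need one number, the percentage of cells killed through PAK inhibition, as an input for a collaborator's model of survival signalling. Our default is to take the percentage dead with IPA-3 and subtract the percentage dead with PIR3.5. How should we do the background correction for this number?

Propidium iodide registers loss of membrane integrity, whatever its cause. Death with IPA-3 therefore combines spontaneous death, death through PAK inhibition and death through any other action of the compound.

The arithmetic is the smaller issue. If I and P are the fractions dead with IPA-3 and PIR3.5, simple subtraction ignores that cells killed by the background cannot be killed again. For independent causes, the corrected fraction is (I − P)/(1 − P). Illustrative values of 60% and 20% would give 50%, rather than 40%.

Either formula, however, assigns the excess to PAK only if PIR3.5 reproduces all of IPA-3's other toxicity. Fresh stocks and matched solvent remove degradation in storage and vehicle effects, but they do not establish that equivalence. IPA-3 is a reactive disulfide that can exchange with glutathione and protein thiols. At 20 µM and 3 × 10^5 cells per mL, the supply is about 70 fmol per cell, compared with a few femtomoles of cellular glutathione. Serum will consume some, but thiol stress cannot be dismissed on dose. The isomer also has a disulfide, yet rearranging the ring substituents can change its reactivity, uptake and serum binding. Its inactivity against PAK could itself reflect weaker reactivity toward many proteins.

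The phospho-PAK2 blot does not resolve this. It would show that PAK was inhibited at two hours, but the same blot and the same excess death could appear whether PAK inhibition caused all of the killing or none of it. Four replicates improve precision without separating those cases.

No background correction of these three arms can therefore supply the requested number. Even as a descriptive figure, the difference presumes that PIR3.5 is the milder compound, and I should consider what happens if it is harsher. Nothing about sparing PAK prevents that. The subtraction would turn negative, and dividing by a small surviving fraction would magnify it into a value with no meaning as a percentage killed.

Chemistry alone cannot say which way the mismatch runs. It took experimental measurement to find that HL-60 is an awkward line: PIR3.5 can kill most of the cells at this dose and duration, well beyond IPA-3, although it is mild in many other leukemic lines. The evidence is limited and the cause unknown, but plotting each compound against DMSO in the first experiment would reveal it. Such a result would disqualify the control without showing that IPA-3 kills off-target.

Report the three death percentages separately, with each compound compared only with DMSO. The model input should come from genetic depletion of the expressed group I PAKs, measured against its own matched control. Verify that phospho-PAK falls, since active kinase can persist after a partial knockdown, and count as PAK-dependent only the death that is reversed by restoring PAK.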